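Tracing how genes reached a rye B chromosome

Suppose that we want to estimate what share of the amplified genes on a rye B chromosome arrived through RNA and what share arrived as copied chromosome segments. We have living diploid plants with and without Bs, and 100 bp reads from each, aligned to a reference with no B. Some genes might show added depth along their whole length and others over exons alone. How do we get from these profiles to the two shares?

Begin with what depth counts. Reads from copies missing from the reference add depth to the ordinary gene wherever the aligner places them there.

1. Divide each plant's depth by its genome-wide mean, so that two copies correspond to about 1. With n extra copies whose reads align, the carrier-to-noncarrier ratio at a single-copy locus is R = (2 + n)/2. Hence n = 2R − 2. If noncarrier scaled coverage is under 1, take twice the carrier's scaled coverage instead.

2. Select genes with an exon R of at least 3. This excludes simple duplications, and the shares will describe genes with four or more extra copies.

3. Consider an intron with R near 1. It has received no extra aligned reads. A retrocopy predicts that result, but copies that retain introns can also produce it with short reads. Counting all such genes as retrocopies could therefore inflate the RNA share. No error rate is established for rye, so each gene needs evidence of its structure.

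4. Long reads can show the retained introns. Take them from the same plants, since individuals might hold different mixtures of copies. Include plants without Bs, because the ordinary chromosomes can carry duplicates too. Align with NGM-LR or BLASR and compare scaled intron and exon depth.

5. A retrocopy read passes directly from one exon to the next. Standard genomic alignment can miss these copies, which would push the RNA share down. Add a splice-aware pass with GMAP. Expect it to leave most ordinary genomic reads unmapped, so use it alongside the first alignment.

6. Combine the evidence. Carrier excess over introns and exons indicates intron-containing copies and a DNA route. Excess confined to directly joined exons indicates an RNA route. Intron excess with direct joins indicates both.

Calculate the DNA, RNA and mixed shares among the resolved genes, and give the number of remaining genes separately as having amplified exons.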